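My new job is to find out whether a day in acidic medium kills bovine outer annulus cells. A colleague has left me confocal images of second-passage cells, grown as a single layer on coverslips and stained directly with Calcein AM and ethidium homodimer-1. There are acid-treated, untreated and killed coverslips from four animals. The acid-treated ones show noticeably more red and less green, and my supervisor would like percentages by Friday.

The usual approach is to stain directly and count, and its weakness is that any live cell that calcein fails to reach drops out of the calculation. That happens in pieces of dense outer annulus, probably because the dye penetrates the matrix poorly while ethidium still labels dead cells. Healthy tissue then looks nearly dead unless it is first treated with collagenase.

These cells, though, grew as a single layer on glass. They came from the annulus, but its matrix was left behind when they were isolated, and the dye bathed them directly. Digestion would gain me nothing and might detach them, so I will count the images I have.

I will check that untreated coverslips are mostly green and killed ones red, then use both to fix one set of thresholds. For at least three fields per coverslip, I will calculate 100 × green/(green + red), also watching cell density because dead cells can float away. Then I will compare treatments within each animal. A consistent drop can be read as lost viability in acidic medium.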